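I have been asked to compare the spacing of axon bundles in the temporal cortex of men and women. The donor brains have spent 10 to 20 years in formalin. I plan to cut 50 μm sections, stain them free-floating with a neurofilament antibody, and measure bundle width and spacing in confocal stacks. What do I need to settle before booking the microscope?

I need room for repeat incubations. In human brain fixed this long, some antibodies label weakly or only superficially after 72 hours, and further rounds improve the labeling without retrieval or clearing. Dim bundles would therefore be a poor reason to drop a donor.

If my first stain is weak, I'll give neighboring sections one or three 72-hour rounds at 4 °C, using fresh primary at the ordinary dilution each time, then wash and add secondary. I'll include a no-primary control and match the confocal settings. If three rounds separate bundles from background better at the surface and mid-depth, I'll use three.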